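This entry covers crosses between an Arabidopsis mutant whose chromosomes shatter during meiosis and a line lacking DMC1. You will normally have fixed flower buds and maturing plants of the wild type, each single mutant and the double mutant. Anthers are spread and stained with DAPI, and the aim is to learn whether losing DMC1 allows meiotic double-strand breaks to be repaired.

1. Collect about 50 or more anaphase II to early telophase II cells per genotype from several plants. These decide the result, because broken chromatids can look whole until sisters separate. Cohesion probably holds the pieces, although this is unproven.
2. List metaphase I, anaphase I and metaphase II separately, since sisters are still joined in all three. Unequal segregation of whole chromosomes is not breakage.
3. Count fragments and bridges in each cell, because the percentage of damaged cells can saturate and conceal partial repair.
4. Divide fragmented cells by cells scored for each plant and stage. Compare the double mutant with both singles, using plants as replicates. A larger rise between divisions than in *dmc1* suggests hidden damage.
5. Count seeds per silique. Full rescue should approach the low fertility of *dmc1*, because univalents still segregate randomly.
6. Report restored repair only if breaks demonstrably form and fragmentation stays near the *dmc1* level after sisters part. Tidy univalents followed by widespread fragments mean a milder phenotype with repair still defective.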